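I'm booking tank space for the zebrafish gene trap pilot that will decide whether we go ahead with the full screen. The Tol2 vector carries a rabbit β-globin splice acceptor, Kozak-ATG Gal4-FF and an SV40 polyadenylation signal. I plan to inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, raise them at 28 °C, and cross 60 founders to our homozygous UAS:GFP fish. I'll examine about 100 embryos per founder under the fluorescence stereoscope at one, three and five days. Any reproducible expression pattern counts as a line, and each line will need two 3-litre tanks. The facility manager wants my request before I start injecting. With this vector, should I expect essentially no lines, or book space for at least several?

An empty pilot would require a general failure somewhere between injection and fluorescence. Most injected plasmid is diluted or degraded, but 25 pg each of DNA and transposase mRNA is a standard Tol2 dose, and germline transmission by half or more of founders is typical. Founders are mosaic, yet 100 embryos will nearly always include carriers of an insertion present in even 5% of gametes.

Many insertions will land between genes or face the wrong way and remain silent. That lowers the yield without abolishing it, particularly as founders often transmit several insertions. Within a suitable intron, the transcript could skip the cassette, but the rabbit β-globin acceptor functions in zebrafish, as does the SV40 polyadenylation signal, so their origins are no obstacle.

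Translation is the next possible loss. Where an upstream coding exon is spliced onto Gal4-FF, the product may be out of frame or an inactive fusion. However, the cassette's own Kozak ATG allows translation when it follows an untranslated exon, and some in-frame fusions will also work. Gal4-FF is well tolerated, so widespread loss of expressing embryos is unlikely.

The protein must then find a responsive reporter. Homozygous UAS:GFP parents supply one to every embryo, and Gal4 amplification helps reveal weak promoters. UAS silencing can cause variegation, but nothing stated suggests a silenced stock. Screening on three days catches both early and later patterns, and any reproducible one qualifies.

Several partial losses could still multiply into an empty pilot, so the remaining issue is how efficient trapping has to be. If half of the 60 founders transmit, five lines require a visible pattern from one transmitter in six, and less than that per insertion where founders carry several. This is a modest threshold, but the arithmetic cannot show that the vector meets it.

That assurance comes from routine use of such vectors. Gal4-FF with its own start codon works well in zebrafish traps, and screens of this size ordinarily give at least several lines, sometimes dozens. The Kozak ATG is the relevant feature, because it allows a free activator to be made without relying on a functional fusion to the trapped protein. There is therefore no reason to alter the vector or delay injection.

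At least several lines should be expected, although the exact count is uncertain. The request should be for 24 three-litre tanks in addition to founder housing, starting about three months after injection. That is an allowance for twelve lines, and the facility manager should be told that it may need to grow once the first twenty founders have been crossed and give an actual rate.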